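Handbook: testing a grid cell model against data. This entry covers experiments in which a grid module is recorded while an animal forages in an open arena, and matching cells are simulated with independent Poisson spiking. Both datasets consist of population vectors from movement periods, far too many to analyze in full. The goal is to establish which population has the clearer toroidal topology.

The usual approach gives both datasets one subsampling rule, but that rule can pick the winner. Random sampling largely erases recorded tori while favoring Poisson ones, and high-activity selection does the reverse.

1. Take both the 15,000 most active vectors and 15,000 random vectors from each dataset, so that each gets its favorable rule.
2. Add a simulation with all rates multiplied by one rectified sum of cosines, averaging one, at your spike spectra's peak frequencies. Subsample it both ways. If shared oscillations explain the difference, it should follow the recording.
3. Process every subset identically, using six principal components, density-based reduction to 1,200 points and persistent homology through H2, so that processing adds no differences.
4. Compare with shuffles, requiring two long H1 bars overlapping one long H2 bar, because a torus needs all three.
5. Repeat about 20 times and report both rules, since failure under one cannot establish absence.

The evidence is limited to a few rats in open fields, so measure the reversal's size yourself.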